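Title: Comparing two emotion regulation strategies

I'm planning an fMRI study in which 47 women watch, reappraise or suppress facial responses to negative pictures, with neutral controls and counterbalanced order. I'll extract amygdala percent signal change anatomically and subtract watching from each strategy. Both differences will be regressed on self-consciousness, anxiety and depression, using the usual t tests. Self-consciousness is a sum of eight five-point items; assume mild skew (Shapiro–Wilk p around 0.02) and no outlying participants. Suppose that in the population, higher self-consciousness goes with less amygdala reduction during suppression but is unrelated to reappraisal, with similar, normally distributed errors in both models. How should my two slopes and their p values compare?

Each outcome is strategy minus watching, so successful amygdala reduction gives a negative score. Less reduction at higher self-consciousness therefore means a positive slope.

The Shapiro–Wilk result might seem to threaten the t tests, but they assume normal errors, which you have, and do not require normal predictors. Skew could matter if a few extreme scores dominated the fit, but this is a bounded scale with no outliers, so no transformation is needed.

Both models share the same predictors and similar error variance, so the slopes will have similar standard errors, each with 43 degrees of freedom. With 47 women, you have roughly 80% power for a partial correlation of 0.4. To claim that the slopes differ, regress suppression minus reappraisal on the same predictors.

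Expect a positive suppression slope, usually with the smaller p value, and significant if the effect is large enough. The reappraisal slope should be near zero, with a p value anywhere from 0 to 1 that falls below 0.05 about 5% of the time.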